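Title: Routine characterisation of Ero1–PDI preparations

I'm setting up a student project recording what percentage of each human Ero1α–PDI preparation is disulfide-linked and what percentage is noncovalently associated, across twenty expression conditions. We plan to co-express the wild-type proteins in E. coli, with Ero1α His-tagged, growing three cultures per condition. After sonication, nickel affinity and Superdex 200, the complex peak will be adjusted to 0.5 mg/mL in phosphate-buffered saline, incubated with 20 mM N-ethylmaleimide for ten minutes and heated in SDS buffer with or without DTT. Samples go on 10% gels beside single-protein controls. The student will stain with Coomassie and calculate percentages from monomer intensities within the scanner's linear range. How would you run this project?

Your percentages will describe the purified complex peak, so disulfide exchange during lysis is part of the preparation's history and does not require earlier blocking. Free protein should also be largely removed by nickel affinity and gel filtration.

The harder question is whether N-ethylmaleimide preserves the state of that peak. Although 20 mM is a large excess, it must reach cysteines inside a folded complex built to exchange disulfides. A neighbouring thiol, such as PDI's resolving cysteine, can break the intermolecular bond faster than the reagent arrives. What happens if that cysteine is shielded for the whole ten minutes? It enters the SDS step still reactive and right beside the bond. As the complex loosens, it can attack before reagent from solution caps it, closing PDI's own active-site disulfide and releasing Ero1α. The denatured partners will not rejoin, so this error runs towards too little linkage. A covalent complex would be scored as noncovalent, and more reagent or time would not help while the thiol stays buried. Acid quenching might reduce the loss, but cannot be assumed to capture every bond.

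We therefore need a measure of association that does not depend on the bond surviving, and a sample in which that attack cannot happen.

I would make two changes. First, record each wild-type value as a minimum percentage linked, without calling the remainder noncovalent. Second, before the twenty conditions, process wild-type complex beside one made with PDI's resolving Cys400 changed to alanine, measuring the partners' molar ratio on a reducing gel that separates them. A roughly 1:1 complex with little apparent linkage, but much more at the same gel position in the mutant, would point to bond loss during preparation. The mutant can also stabilise a transient bond, so it will not give the exact wild-type value.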